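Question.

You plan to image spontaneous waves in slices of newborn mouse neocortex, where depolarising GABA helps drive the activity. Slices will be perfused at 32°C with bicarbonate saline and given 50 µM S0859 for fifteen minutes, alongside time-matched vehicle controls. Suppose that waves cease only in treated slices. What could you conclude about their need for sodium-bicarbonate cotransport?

Model answer. Slice deterioration is the obvious concern, but the time-matched controls account for it.

The weakness is that a lone inhibitor is being used to assign a function. If it interrupts another step leading to the readout, that step's role is attributed to the nominal target. Bafilomycin, intended to stop lysosomal digestion, can likewise leave cargo in the Golgi, probably by stalling its exit, and so give a false picture of where it normally goes.

Here the other step is GABA-driven excitation. Blocking it could stop the waves and make a dispensable transporter look essential.

One can conclude only that S0859 suppressed the waves. In mature hippocampal cultures, 50 µM can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents. In newborn slices this is a suspicion, so measure conductance evoked by focal 30 µM isoguvacine in tetrodotoxin, at the same age, dose and exposure. If it falls, test whether a matching gabazine block stops the waves. A transporter claim requires an independent manipulation, such as knockdown, that suppresses them with GABA-A conductance intact.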